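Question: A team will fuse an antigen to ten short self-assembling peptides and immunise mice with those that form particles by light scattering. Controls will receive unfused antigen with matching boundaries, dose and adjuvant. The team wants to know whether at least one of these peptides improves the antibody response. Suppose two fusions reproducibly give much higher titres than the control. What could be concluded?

Model answer: An entry requirement removes some candidates untested, and will undercount successes if some lack the required trait. Sorting B cells on the marker GL7, for example, misses a population that carries the desired antibody mutations. Sizing could do this here, because a fusion that looks monomeric can still be strongly immunogenic.

Such omissions matter when a conclusion depends on the rejects, as it would in naming the best peptide or claiming that particles are necessary. This team asks only whether at least one peptide works. Further successes among the rejects could not undo the two found.

The team can therefore answer yes. The apparent monomers remain of unknown immunogenicity, and no extra groups or assays are needed to report that peptide fusion can improve the response to this antigen.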